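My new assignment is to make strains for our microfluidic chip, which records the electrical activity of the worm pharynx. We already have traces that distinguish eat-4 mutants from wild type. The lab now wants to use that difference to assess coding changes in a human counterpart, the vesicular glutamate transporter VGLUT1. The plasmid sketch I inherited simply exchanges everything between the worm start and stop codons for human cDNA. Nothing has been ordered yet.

That sketch leaves the cDNA between the native promoter and native 3′ UTR. If the traces came back mutant, I could not conclude that the transporter fails in worms. PTEN placed that way at daf-18 is transcribed yet acts null, although one copy can rescue in another layout. Electrical recording would be just as easily misled as a behavioral assay.

I will borrow that other layout in full: native promoter, GFP::T2A, in-frame human cDNA with a stop, unc-54 3′ UTR, and then the loxP-flanked neomycin resistance and pharyngeal GFP cassette, which I will not excise. Nobody has isolated which piece matters. The precedent is only one gene, and I must check that eat-4 does not depend on regulation through its own UTR.

The reference strain comes first, along with a null made using the same guide and arms. I will record both beside wild type in one session. If rescue fails, a positive RT-PCR will not reassure me. I will try an extrachromosomal array in the relevant neurons, since rescue there would suggest revising expression. Once reference clearly separates from null, variants and a known inactive control can go into the same design.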